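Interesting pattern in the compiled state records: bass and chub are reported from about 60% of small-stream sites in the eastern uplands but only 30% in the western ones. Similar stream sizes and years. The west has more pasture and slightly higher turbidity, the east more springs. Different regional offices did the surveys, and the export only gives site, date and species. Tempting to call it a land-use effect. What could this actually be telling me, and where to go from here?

My first suspect is survey method, because region and office are confounded. Three explanations deserve checking:

1. The offices may differ in gear, effort, season or recording, such as listing only game fish. Ask whether the east snorkeled and the west seined, since in fairly clear, wadeable streams a small seine can miss bass and chub often enough to create a gap this size. Request protocols and field sheets, then compare matching surveys. If common, widespread species are also scarcer in western lists, suspect method.
2. Natural differences in summer flow, temperature or drainage history could matter. Check native ranges and compare sites with similar spring influence.
3. Pasture could be silting up spawning gravel. Test whether occurrence falls with catchment pasture within each region.

Start by separating the species and mapping detections. A sharp step at the office boundary, especially within one watershed, points to method. If it stays ambiguous, have one crew survey about 20 sites per region three times each, and fit an occupancy model with turbidity affecting detection.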